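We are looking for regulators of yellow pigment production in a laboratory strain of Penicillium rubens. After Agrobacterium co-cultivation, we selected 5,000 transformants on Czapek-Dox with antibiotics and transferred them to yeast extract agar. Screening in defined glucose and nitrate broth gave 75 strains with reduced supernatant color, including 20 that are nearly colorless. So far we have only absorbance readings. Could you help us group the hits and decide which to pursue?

Begin by finding out which hits can grow alone in your broth, especially the colorless ones. Ranking by absorbance treats a starving culture as an excellent regulatory mutant.

Your selection does not settle this. Transformants with nutritional defects can be recovered from minimal plates, and yeast extract would sustain them afterward. Feeding by the surrounding bacteria and untransformed hyphae is a plausible reason, though it has not been demonstrated.

Very few survivors are needed. Their fraction of hits is f × p / h, with f their frequency among transformants, p their probability of scoring, and h your hit rate of 1.5%. Without the required nutrient, p is close to one. If f were only 0.5%, they would be a third of your hits. That is an illustration, so measure the real number as follows.

First, take all 75 through single-spore isolation on rich agar and check that the bacteria are gone. Wash the spores so that carried-over nutrients cannot hide a requirement.

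Second, place equal spore doses on rich agar, drug-free Czapek-Dox and solidified screening medium. Keep strains apart, run the parent too, and assess colony width and density at about seven days.

Third, test minimal medium with sucrose, glycerol, ethanol or acetate as the only carbon source.

Fourth, assign provisional groups. Dependence on rich medium suggests auxotrophy, poor growth throughout suggests a general defect, and failure on certain carbon sources suggests a utilization defect.

Fifth, try rescuing candidates with pooled amino acids, vitamins or nucleobases, then split any effective pool. Substitute ammonium for nitrate to reveal assimilation defects. Avoid naming biosynthetic genes from growth alone, since peroxisome defects can mimic them.

Finally, measure biomass and pigment in your broth with and without the rescuing supplement. If both return, the color loss is probably secondary. Tally each group, pursue pale strains with normal biomass first, and verify their genes by complementation or independent deletion.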